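The R509H mutation is supposed to separate pairs of BRAF kinase molecules, so that we can ask whether a drug's effect needs pairing. It also loosens the binding of certain inhibitors, probably because the interface and drug pocket change shape together. A vanished response might just mean less bound drug.

Likewise, we replace phosphorylation sites with alanine to learn what the phosphates do. In a flexible protein region, that can weaken nearby docking motifs, probably because the partner touches the replaced residues too. Phosphorylation then seems more important than it is.

Both experiments break two things while accounting for one.

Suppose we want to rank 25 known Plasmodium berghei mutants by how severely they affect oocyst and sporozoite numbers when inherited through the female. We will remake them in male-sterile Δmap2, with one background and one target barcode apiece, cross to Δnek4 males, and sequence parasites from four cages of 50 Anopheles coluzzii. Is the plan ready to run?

Here too, an alteration is being trusted to leave everything else working. Removing males corresponds to removing pairing or phosphates, and development after fertilization corresponds to the binding nobody measured. Any damage there enters our severity scores, so a mild mutant that interacts with the background could rank as severe.

And Δmap2 does misbehave. Its barcode makes up a reliable half of blood reads, but a smaller, widely fluctuating fraction in oocysts and salivary gland sporozoites. A sporozoite development defect is the suspected explanation.

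The plan needs revising. Build the pool in Δhap2 and take a small cross all the way through first. For blood, day 12 midguts and day 21 glands, calculate background reads over background plus target reads, replicate by replicate. Begin the ranking when the mosquito samples stay near 50%, about as tightly as blood does.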